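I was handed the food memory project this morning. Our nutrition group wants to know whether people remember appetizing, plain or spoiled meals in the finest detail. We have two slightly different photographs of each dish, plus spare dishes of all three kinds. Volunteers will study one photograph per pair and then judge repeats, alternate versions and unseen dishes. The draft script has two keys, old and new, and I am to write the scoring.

What would "new" mean for the second lasagna photograph? The volunteer might have spotted the change, or might recall no lasagna at all. Forgettable meals could therefore look precisely remembered, even reversing my ranking. I need a third key, "similar," counted on its own. My score for each volunteer and meal type will be P(similar | alternate version) − P(similar | unseen dish), which corrects for pressing that key freely. "New" earns no credit. The evidence I know concerns scenes, so I will tabulate all three answers to see how food behaves.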